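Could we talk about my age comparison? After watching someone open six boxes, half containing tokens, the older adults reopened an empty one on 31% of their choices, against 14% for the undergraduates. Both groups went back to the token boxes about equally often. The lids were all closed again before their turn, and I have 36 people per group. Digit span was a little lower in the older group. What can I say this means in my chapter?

You can say that the older adults were less likely to avoid boxes they had seen were empty, while returning to rewarded boxes about as often as the undergraduates. That suggests a selective difference in remembering or using negative information, but the design doesn't tell you which.

My favoured interpretation is weaker binding of outcome to location, which fits the well-established associative memory deficit in ageing. With the lids closed, an empty box may feel familiar without bringing its contents to mind. Alternatively, older adults may have concentrated on the tokens and never encoded the empties, or remembered them but copied anyway. Hiding a demonstration can lead a minority of adults to reproduce all of it, failures included, though whether age affects that is uncertain. Some may also have thought the boxes could be refilled, so check your instructions and any debrief notes.

Three analyses would sharpen this. First, compare the 31% with chance, given the boxes still available at each choice. Choosing empties more than undemonstrated boxes, per box, suggests familiarity or copying, whereas equal rates suggest they were simply forgotten. Second, test the age by box type interaction in a mixed logistic model, checking whether token choices are at ceiling, which could create the apparent selectivity. Third, plot individuals, in case a few people drive the difference. If they had six picks from a larger set, count those in each group who repeated the demonstrated six on at least half their trials, and report the gap with and without them. They remembered every location, so their errors needn't mean forgetting.

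I wouldn't attribute it to working memory on the strength of digit span. Report whether span predicts errors within each group and whether the age effect survives adjustment, but neither establishes a cause. Call it an age group difference, too, since undergraduates differ in more than age.

For the chapter, assuming the tests hold, you could write: "Older adults reopened demonstrated empty boxes more often than younger adults (31% versus 14% of choices), despite similar rates of returning to rewarded boxes. This is consistent with poorer memory for unrewarded outcomes, although differences in attention or strategy cannot be excluded." The natural follow-up is a lids-open condition plus a memory test for each box. If memory is responsible, open lids should largely close the gap. They could also close it by discouraging copying, so test location and contents separately, and ask people what they were trying to do.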